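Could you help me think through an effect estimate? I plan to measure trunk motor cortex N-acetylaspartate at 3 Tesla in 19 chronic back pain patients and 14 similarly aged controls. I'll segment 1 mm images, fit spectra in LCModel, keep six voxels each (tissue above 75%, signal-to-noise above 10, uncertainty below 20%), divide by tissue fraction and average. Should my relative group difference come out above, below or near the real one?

Let's write the measured signal as tissue concentration multiplied by tissue fraction, since cerebrospinal fluid contains almost no N-acetylaspartate. If patients' voxels held 85% tissue and controls' held 90%, we would see a false deficit of about 6%. But we divide by that very fraction, so the dilution cancels. What remains is mainly group-specific segmentation error, plus a small fluid-water term if we use water scaling. With 1 mm images and similar ages, we might roughly expect a percent or two, which matters only for a very small true effect.

Next we ask whether the tissue itself differs, because the division doesn't separate grey from white matter. If their concentrations differ by roughly 20% and the grey share shifts five percentage points between groups, we get about 1% bias. That is small too, and our segmentation lets us check it.

Finally, could the quality thresholds discard low values and shrink a patient deficit? That would require many spectra to fail because their N-acetylaspartate was low. It is normally the strongest metabolite peak at 3 Tesla, with fitting uncertainty of a few percent, so a modest reduction should rarely cause exclusion.

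We should therefore expect the relative difference to come out near the real one, with shared calibration factors cancelling. Sampling noise with 19 patients and 14 controls could move it several percentage points either way, but we have no good reason to expect substantial systematic inflation or shrinkage.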